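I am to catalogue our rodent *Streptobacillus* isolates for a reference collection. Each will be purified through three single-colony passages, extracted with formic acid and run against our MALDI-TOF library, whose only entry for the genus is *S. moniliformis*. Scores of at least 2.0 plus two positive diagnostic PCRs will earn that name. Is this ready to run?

Mixed cultures are the obvious worry, but three purifications should deal with them. What bothers me is choosing a name from a list of one. A signature can seem unique simply because its other owners were never examined. A genetic label for mouse blood vessel lining also marks placental trophoblast, probably because both express the same gene. My unexamined owners would be sister species, and I could distribute them as reference *S. moniliformis*.

A relative at roughly 89% genome identity can clear 2.0 and both PCRs, although remoter ones fail. My plan therefore delivers only a genus. Reports from other labs are mixed, so I need to test our collection. I'll label the vials "*Streptobacillus* sp." and compare *groEL*, *recA* and *gyrB* with type strains in one tree. Anything not clearly within the species cluster stays unnamed unless its average nucleotide identity meets the 95–96% boundary.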